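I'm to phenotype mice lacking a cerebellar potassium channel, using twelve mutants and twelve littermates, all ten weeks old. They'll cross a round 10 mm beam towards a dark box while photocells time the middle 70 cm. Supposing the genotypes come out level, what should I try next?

I'm removing one component and recording only an end result. Anything else that delivers that result will cover for the loss. Some plant immune receptors still pull down a pathogen protein with their recognition domain deleted, because the remainder supports the association.

My mice have a fallback too: hugging the beam and hauling themselves along. If that's as quick as walking, I'd call an impaired line normal. Labs disagree here, so I'll check crawled against walked times on one beam.

Next, then, I'll film three trials each at 12, 10, 8 and 6 mm, since only the middle sizes or the thinnest may separate the groups. Blind to genotype, I'll mark every trial walk, crawl or fail. Then I'll compare each mouse's walked fraction, counting failures as attempts, and read times and slips by style.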